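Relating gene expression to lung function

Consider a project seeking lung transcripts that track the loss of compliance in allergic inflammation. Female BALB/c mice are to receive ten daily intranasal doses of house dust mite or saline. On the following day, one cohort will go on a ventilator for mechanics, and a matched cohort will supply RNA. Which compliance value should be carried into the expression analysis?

The analysis needs a measurement that registers the deficit. In these mice, compliance is about a third lower in full-range pressure–volume loops begun from degassed lungs, but only slightly lower in partial loops and almost normal by oscillometry. The smaller maneuvers may leave nothing to relate to expression.

Finish all other mechanics first, because degassing is terminal. Under deep anesthesia, degas by oxygen absorption, inflate to 40 cmH₂O and deflate to −10 cmH₂O. Use this loop's compliance as the primary outcome, and describe candidate transcripts as associated specifically with full-range compliance.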